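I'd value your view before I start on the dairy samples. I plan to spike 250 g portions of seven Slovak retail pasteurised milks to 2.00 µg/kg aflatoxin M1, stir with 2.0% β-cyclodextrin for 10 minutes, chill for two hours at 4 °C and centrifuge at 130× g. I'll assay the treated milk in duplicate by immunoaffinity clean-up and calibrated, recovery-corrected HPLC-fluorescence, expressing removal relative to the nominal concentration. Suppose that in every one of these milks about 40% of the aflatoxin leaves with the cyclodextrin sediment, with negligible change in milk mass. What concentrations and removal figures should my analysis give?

Each 250 g portion receives 500 ng of aflatoxin M1. Losing 40% removes 200 ng and leaves 300 ng in essentially the same mass of milk.

Any aflatoxin already present would make removal against the nominal concentration look smaller. The EU limit is 0.05 µg/kg, and retail milk is usually well below it. Even at that limit, the starting concentration would be 2.05 µg/kg, the final concentration 1.23 µg/kg and the apparent removal 38.5%. Lowering the figure to 35% would take about 0.17 µg/kg, over three times the limit, which is unlikely.

Some cyclodextrin will stay dissolved, roughly 5 to 10 mM in the cold, and could compete with the antibody for toxin. Its binding constant is roughly hundreds per molar, however, against something like a billion per molar for the antibody. The complex dissociates rapidly, so even a severalfold reduction in free toxin should barely affect capture. Washing the column also removes the cyclodextrin before it could enhance fluorescence at the detector.

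Column capacity is a closer comparison. A typical 50 g test portion would contain 60 ng after treatment, against a usual capacity of roughly 100 ng or more. That should fit, although untreated spiked milk would supply 100 ng. Loading 10 to 20 g gives a comfortable margin, with the final extract kept within the calibration range.

The analysis should therefore give about 1.20 µg/kg in all seven milks, with removal calculated as 100 × (2.00 − 1.20)/2.00, or about 40%. An illustrative analytical scatter of 5% would give about 1.14 to 1.26 µg/kg, corresponding to 37 to 43% removal. Native contamination should lower these removal figures by no more than about 1.5 percentage points, and usually by much less.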